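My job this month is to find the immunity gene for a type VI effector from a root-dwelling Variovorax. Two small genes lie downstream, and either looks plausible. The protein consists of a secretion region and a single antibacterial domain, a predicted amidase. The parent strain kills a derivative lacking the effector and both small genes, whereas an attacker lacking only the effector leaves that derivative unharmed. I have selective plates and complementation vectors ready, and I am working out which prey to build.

What matters most is restoring each candidate separately to the deletion strain and seeing which one rescues it. I would need a foreign prey, and an attacker without its other effectors, if some domain spared kin even when they lacked immunity, because its partner would then be invisible. This protein has only one antibacterial domain, and it plainly kills kin. Ordinary self-competition will therefore do. I will challenge prey carrying vector, each gene or both with the parent strain, then read protection from the log-transformed survivor counts.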